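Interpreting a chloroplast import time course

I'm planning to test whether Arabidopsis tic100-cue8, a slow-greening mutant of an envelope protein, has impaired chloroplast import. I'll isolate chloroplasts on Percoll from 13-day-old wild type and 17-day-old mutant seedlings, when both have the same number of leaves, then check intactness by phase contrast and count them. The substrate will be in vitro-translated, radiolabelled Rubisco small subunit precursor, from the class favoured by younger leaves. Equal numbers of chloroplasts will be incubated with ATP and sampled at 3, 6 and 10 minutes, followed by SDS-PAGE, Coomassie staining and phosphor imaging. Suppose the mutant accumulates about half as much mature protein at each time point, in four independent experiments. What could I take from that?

You could conclude that tic100-cue8 chloroplasts have impaired protein import, taking up this precursor at roughly half the wild-type rate per chloroplast.

The mature protein appears when the transit peptide is cleaved in the stroma, so its accumulation reports passage across the envelope. A similar shortfall at 3, 6 and 10 minutes, in four independent experiments, indicates a reproducibly lower rate. You have also checked intactness, used equal chloroplast numbers and supplied ATP, and the Coomassie stain gives you a check on loading.

The four-day age difference deserves a moment's thought, because this precursor is imported best by younger chloroplasts. For that to explain the result, the mutant's chloroplasts would have to be developmentally older, by enough to halve import. However, the extra days allow a slow-growing plant to reach the same leaf number, and both preparations come from young seedlings, far from the contrast between young and ageing leaves. If any mismatch remains, a slow-greening mutant is likely to have the less mature chloroplasts, which would favour this substrate and make you underestimate the defect. Matching by leaf number is the appropriate comparison here.

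Plot mature protein against time for each experiment and compare the slopes, treating the four independent preparations as your replicates. You can then report an approximately 50% reduction in import of the Rubisco small subunit precursor, supporting a requirement for normal TIC100 in efficient chloroplast import.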